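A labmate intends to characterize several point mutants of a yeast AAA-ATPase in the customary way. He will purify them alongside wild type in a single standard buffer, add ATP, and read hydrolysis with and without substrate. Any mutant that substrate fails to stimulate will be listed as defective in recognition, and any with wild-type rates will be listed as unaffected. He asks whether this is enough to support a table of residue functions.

Neither label would be secure. In yeast Drg1, the phenotypes of N-domain variants depend on whether ADP is present during purification. A variant made without nucleotide can show no substrate binding or stimulation, then show both when made with ADP. An apparently normal basal rate can also become an elevated one. Supplying ATP afterward is no safeguard, since the binding difference outlasts five minutes at 1 mM. Whether other AAA-ATPases behave this way is unsettled, so he should treat purification history as a live variable for his enzyme. I recommend four changes.

1. Prepare wild type and every mutant destined for the table in two ways, with no nucleotide and with 1 mM ADP in all purification buffers. Include the ones that look unaffected. This doubles the column work, but it is the change that matters most. A pilot on one mutant cannot replace it, because some defects persist under both conditions while others in the same panel shift.

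2. Determine basal and substrate-stimulated rates for every preparation, in triplicate on each of at least two biological replicates.

3. Add a direct measurement of association and dissociation. Surface plasmon resonance is suitable, with 1 mM ATP in both the preincubation and the running buffer. Rates alone cannot justify the words "defective in recognition," since a protein that binds but fails to release can also go unstimulated.

4. Use a separate wild-type reference for each purification condition. In Drg1, even wild type gives a lower binding signal when purified with ADP.

He should be ready for some rows to agree across preparations and others to conflict. A conflict does not reveal which preparation represents the cell, so neither result should be discarded. He should order enough resin for both sets and build the table with a column for each purification, describing conflicting rows as condition-dependent and reserving an unqualified "defective in recognition" for mutants that bind poorly in both.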